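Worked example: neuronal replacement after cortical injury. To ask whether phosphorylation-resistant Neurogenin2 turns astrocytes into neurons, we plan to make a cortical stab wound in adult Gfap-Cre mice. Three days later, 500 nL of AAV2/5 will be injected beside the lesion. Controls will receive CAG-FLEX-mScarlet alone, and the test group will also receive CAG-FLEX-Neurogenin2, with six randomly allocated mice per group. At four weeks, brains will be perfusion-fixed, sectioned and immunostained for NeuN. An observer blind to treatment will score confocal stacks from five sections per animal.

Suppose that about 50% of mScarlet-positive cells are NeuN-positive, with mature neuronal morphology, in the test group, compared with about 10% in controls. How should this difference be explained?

The count shows which cells express mScarlet at four weeks, but not what they were at injection. AAV2/5 can enter neurons, CAG is strongly active in them, and restriction depends entirely on recombination. Gfap-Cre can be active in some neurons, especially near injury, and FLEX preparations can contain already recombined genomes. The 10% in controls indicates that neuronal labelling is already appreciable.

Subtracting that background would work only if it were equal between groups. However, the test group receives an additional vector and a proneural factor, which can alter Gfap-driven Cre activity and neuronal reporter expression. Loss of Neurogenin2-expressing astrocytes could inflate the fraction further. Moving from 10% to 50% requires a ninefold shift in the ratio of labelled neurons to other cells. Astrocyte death alone would have to be drastic, but resident neurons are plentiful, and amplified low-level Cre leakage could supply that shift. Mature morphology within four weeks also fits resident neurons well.

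The likeliest explanation is therefore increased labelling of pre-existing neurons, and the difference does not establish conversion. Testing it requires marking astrocytes before injury with Aldh1l1-CreERT2 and a genomic reporter, separately prelabelling resident neurons, matching total vector dose and looking for intermediate cells at earlier times.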